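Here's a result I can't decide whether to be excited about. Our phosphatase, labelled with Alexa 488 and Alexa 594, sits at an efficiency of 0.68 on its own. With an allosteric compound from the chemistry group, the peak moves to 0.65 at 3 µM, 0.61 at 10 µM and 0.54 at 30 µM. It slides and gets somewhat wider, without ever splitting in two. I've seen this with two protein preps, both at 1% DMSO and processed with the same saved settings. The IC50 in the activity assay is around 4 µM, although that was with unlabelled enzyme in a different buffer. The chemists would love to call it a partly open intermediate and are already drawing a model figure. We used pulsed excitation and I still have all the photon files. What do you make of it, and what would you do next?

I would hold the model figure, because my first suspicion is an optical effect of the compound. With an IC50 of 4 µM, simple binding would be about 70% complete at 10 µM, yet your shift doubles by 30 µM. The different buffer or labels could explain that, but two preps would also reproduce any artefact.

The likeliest culprit is compound fluorescence in the donor channel, which saved background values would miss, lowering and broadening the peak. The compound vastly outnumbers your protein, so even faint emission under blue excitation matters. Next is acceptor quenching, which changes gamma.

Your photon files can separate these. Recalculate each channel's background from the gaps between bursts at each concentration, redo the burst search, and see whether the shift survives, especially in the brightest bursts. Then check the directly excited acceptor's lifetime and brightness, if you interleaved excitation, and the donor-only lifetime. Real opening should lengthen the donor lifetime in FRET bursts while leaving those controls unchanged.

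At the bench, measure 30 µM compound alone, then titrate it against DNA or an unrelated protein carrying the same dyes. If its background hides bursts, subtraction cannot recover them, so lower the top dose. If no dose is both dim enough and saturating, try Cy3B with Alexa 647, checking the blank at 532 nm first. Repeat the IC50 with labelled enzyme in your FRET buffer, with and without 0.01% Triton X-100 to test for compound aggregation.

If the shift survives, saturates and tracks inhibition, be excited. Even then, fast exchange between open and closed states also gives a sliding peak, so check donor lifetime against efficiency before calling it an intermediate.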